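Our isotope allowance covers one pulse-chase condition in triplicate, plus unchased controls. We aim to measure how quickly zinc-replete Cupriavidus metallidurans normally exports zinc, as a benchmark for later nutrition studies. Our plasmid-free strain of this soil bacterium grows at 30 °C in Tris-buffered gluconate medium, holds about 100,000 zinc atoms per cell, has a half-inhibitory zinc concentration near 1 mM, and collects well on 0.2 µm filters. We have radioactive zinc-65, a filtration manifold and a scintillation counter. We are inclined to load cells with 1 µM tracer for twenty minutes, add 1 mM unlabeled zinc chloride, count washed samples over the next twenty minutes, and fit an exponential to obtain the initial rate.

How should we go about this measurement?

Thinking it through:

A 1 mM chase would dilute the tracer a thousandfold, but would the cells still be exporting normally? That concentration halves their growth. Their 100,000 zinc atoms, in roughly a femtolitre, amount to about 0.2 mM, nearly all tightly bound. A sudden influx could displace tracer from proteins, feed the export pumps and induce more ZntA within the sampling period. Incoming zinc would also dilute the label internally. The curve might look neatly exponential while describing zinc shock, and with only one condition I could not correct it afterwards.

Is the excess needed to prevent recapture? Even a billion cells per millilitre contain only about 0.17 µM zinc when averaged over the culture. If I remove the radioactive medium and supply 1 µM unlabeled zinc, releasing a tenth of their contents would make up under two percent of the external pool. Recapture would be minor, and these cells filter well enough for a quick exchange.

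Does twenty minutes of loading suffice? It is a fraction of a generation, so it would favour rapidly exchanging zinc and leave the internal specific activity uncertain. Converting lost counts into atoms would then be unreliable. Growing cells in tracer for several generations makes their specific activity approach the medium's, without requiring another condition.

Could decay or growth mimic export? Zinc-65 has a half-life of about 244 days, so decay is negligible. Growth reduces label per cell, but does not reduce the total collected from a fixed culture volume.

I would drop the 1 mM addition, which I am quite sure risks distorting the benchmark. Prelabel for several generations at 1 µM zinc, then filter and resuspend in warm, otherwise identical unlabeled medium, returning the unchased controls to tracer medium. Sample fixed volumes in triplicate, densely at first, and rinse each briefly with cold EDTA buffer to remove surface zinc. The initial fractional loss rate, multiplied by the cellular zinc content, estimates normal export.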